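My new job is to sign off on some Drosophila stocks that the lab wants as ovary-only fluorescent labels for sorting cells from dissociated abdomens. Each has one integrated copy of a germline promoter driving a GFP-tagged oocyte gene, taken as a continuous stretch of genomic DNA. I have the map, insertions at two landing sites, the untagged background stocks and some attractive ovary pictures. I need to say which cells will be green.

Normally I would read the answer off the promoter, but that ignores any enhancers in the gene's introns. In C. elegans, a germline transgene encoding an oocyte protein can also be expressed in the gut, possibly through intronic GATA-factor sites. That explanation is untested, and I cannot assume it carries over to flies. Still, green gut cells would contaminate our sort.

I will mark every native segment on the map and search both strands of the introns for tissue-factor motifs. Random matches should number around 2Lp, taking L as intron length and p as the chance of a match at each position. Hits will just tell me where to look hardest.

What counts most is looking beyond the ovary. I will image all abdominal tissues with long exposures, alongside untagged females matched for age, diet and settings. For each tissue, I will subtract the control mean and weigh the remainder against control scatter. GFP-specific excess at both landing sites is probably real. In that case, I will request a cDNA version with synthetic introns and check it too.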